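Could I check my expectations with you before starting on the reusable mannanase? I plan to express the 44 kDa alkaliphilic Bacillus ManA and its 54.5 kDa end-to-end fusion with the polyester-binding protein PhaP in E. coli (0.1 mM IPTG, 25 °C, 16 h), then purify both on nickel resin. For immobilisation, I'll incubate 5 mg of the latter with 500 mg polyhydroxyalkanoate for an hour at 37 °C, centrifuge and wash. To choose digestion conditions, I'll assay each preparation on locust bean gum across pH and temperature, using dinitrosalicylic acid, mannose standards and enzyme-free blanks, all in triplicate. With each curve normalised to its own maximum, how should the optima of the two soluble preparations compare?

Let's start with what the dinitrosalicylic acid assay takes for granted. It was built for clear solutions of simple sugars, so it relies on good mixing, strongly alkaline colour development and a consistent response per reducing end. We have a viscous gum that releases oligosaccharides, which needn't give the same colour as mannose. That biases absolute activities, but our two enzymes share a catalytic domain and should make much the same products. Normalising removes a constant bias, while effects of buffer or temperature on the gum apply to both curves. With blanks matched to each condition and readings in the linear range, the comparison holds.

Next we ask whether PhaP changes the enzyme. The pH optimum mainly reflects ionisation of the catalytic glutamates and their neighbours. To move it appreciably, we would need to shift their pKa values by roughly half a unit, which is a lot to ask of a 10.5 kDa partner attached at one end. If the fusion leaves some molecules misfolded or slightly hinders access to the gum, we mostly lower the height of the curve, and normalising removes that too.

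Temperature is a little more vulnerable, because the apparent optimum balances faster catalysis against inactivation during the assay. PhaP is amphiphilic and could encourage aggregation on heating. However, the mannanase should fold as its own unit, and inactivation would have to begin several degrees earlier to move the peak on a typical grid of 5 or 10 °C steps. A small difference on the hot shoulder is more plausible than a new optimum.

So we should expect soluble ManA and the soluble fusion to have essentially the same pH and temperature optima, with largely overlapping normalised curves, even if their activities per milligram differ. Your plan is suitable for that comparison.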